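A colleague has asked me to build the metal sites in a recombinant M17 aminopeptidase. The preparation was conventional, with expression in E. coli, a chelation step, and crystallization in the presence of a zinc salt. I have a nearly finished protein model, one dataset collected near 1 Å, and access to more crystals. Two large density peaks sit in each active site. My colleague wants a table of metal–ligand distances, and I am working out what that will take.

A quick table could list zinc bonds that really belong to manganese. The host's manganese can outlast chelation and hold both sites even when only zinc is supplied. I don't know how frequently this happens, but refinement would hardly warn me. A slightly raised B-factor would absorb the error, and my restraints would pull the distances toward zinc values. Even a strong anomalous peak in the present data fits either element.

So identity comes first. I want a fluorescence spectrum from a back-soaked crystal, where manganese would appear at 5.90 keV and zinc at 8.64 keV. Then I want that crystal measured across the zinc edge, at 0.98 and 1.305 Å, with Friedel pairs unmerged. I will compare model-phased anomalous maps at matched resolution, checking noise against sulfur.

A roughly fivefold drop at 1.305 Å means zinc. A rise points to another metal, which the spectrum should name, and a modest drop may mean a mixture. Only then will I choose restraints and measure bonds. Without new data, I'll seek elemental analysis and mark the table provisional.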